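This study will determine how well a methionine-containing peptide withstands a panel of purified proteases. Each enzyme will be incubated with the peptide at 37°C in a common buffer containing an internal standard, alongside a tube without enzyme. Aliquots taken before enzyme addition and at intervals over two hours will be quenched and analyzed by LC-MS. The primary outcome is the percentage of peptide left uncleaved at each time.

The conventional analysis follows only the unmodified peptide, which scores oxidation as proteolysis. Oxidized full-length molecules are uncleaved and can approach half the total within two hours. We will therefore locate them in full scans of the first and last aliquots (+16 Da per oxygen) and record their ions in every sample. With R = (unmodified area + all oxidized areas)/internal standard area, percent uncleaved will be 100 × R(t)/R(0). The enzyme-free tube will not serve as a correction, because oxidation may depend on the enzyme preparation.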